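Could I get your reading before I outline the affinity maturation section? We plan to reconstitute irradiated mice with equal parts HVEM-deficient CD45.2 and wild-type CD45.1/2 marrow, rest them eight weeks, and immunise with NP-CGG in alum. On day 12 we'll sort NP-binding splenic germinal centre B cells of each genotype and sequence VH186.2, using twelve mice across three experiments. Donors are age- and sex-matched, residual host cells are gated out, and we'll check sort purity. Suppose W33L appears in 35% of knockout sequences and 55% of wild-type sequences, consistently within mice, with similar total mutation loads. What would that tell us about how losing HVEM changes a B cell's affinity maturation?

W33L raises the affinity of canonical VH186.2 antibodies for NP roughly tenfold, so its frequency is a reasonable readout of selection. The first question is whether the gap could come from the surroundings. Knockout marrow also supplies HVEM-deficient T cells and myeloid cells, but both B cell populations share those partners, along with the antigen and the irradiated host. Sharing a limited supply also means that whatever one population takes is denied to the other, so I need to ask which of them changed. Weaker selection of knockout cells would produce your gap. So would harsher selection of wild-type cells losing help to knockout competitors, even with entirely normal W33L frequency in the knockouts. Similar mutation loads fit both accounts, and twelve mice cannot separate them when every wild-type cell you sequence has matured beside knockouts.

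The missing baseline is a parallel group given wild-type littermate CD45.2 marrow and the same CD45.1/2 marrow, with the same ratio and immunisation. Add it to each experiment and compare each compartment with its own counterpart, treating mice as replicates. Merely subtracting the control gap would still hide which side shifted.

Until then, write that knockout cells carry W33L less often than their wild-type competitors. An apparent knockout defect could be partly or mostly a wild-type gain.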